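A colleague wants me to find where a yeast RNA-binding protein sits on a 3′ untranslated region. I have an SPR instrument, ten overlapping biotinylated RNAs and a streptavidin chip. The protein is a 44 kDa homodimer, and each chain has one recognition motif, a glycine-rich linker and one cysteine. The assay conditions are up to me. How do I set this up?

The response will count mass, and these dimers have a reactive group through which they might join up. Anything that assembles that way delivers a heavier load per contact, so background binding can grow until it buries the true site.

A single cysteine seems sufficient for this in a MarR repressor: oxidized, it can give strong signals on every DNA tile, probably as disulfide-bridged multimers. Whether an RNA-binding protein would follow suit I can only suspect. If so, I'd wrongly report binding along the entire region.

I'll start with RNase-free HBS-EP+ containing fresh 1 mM DTT, as both running buffer and diluent, and include an unrelated RNA. To check the suspicion, I'll compare reduced and untreated protein by mass photometry, looking for heavy species that reduction removes. Should all ten RNAs bind, a repeat with pre-reduced protein comes ahead of dilution, extra salt or competitor tRNA.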